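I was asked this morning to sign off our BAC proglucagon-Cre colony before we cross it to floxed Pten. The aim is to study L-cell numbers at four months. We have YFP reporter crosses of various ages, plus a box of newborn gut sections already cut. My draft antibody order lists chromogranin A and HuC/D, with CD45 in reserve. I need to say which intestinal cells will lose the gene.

That order needs changing. This Cre also marks hormone-negative mesenchyme inside villi, and all three antibodies would leave it nameless. I'll get GLP-1, vimentin and α-smooth muscle actin, since neither stromal marker catches every cell.

The newborn slides would falsely reassure me because the population appears later. I need four-month animals, with proximal duodenum included.

My scoring sheet gets a full lamina propria section. Labelling comes in patches, so I'll survey plenty of villi and record what fraction have YFP in the core. I'll call a cell stromal from its confocal position, elongated shape and lack of hormone, as L cells can carry vimentin.

For each mouse and segment, YFP-positive GLP-1 cells over total GLP-1 cells gives coverage. The same count over every YFP cell, cores included, gives specificity. There is no dependable stromal figure to borrow.

Pten is widely expressed, so I should budget for expression and recombination assays on separated fractions, plus an epithelium-restricted cross. I'll also retrace in the knockouts, where those stromal cells might expand.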